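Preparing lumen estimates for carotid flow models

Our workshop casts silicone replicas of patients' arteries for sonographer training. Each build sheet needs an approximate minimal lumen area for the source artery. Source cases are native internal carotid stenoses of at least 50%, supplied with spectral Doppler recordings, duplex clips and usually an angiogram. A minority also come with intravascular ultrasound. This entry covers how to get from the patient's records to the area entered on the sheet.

In patients with such stenoses, longer lesions show higher velocities for a given lumen area, starting at about 7 mm. This runs against resistance arguments, and the mechanism is unproven. Sizing from velocity alone will make replicas of long lesions too narrow.

1. Set aside cases with stents, heavy calcification, near-occlusion or contralateral stenosis of 50% or more, because the relation is not established for them.

2. Note the highest peak-systolic velocity (PSV) and end-diastolic velocity (EDV) in m/s, so that you can make two estimates.

3. Measure total lesion length, L, in millimetres. This is the essential addition. Use diastole and the projection that shows the lesion longest, and include the whole narrowing. Prefer angiography. Duplex length is unvalidated, so check that two observers agree if you use it.

4. Compute A = 0.31 × L/(PSV − 2.02) and A = 0.12 × L/(EDV − 0.63), in mm². These work from length divided by area, which velocity follows more closely than area alone. Repeat the measurements if the answers differ markedly.

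5. Confirm that PSV exceeds 2.02 and EDV exceeds 0.63, and distrust values close to those limits, where small errors swing the answer. Expect a quarter or more of cases to be ineligible. Discard any area above that of the normal distal lumen.

6. Label lesions below about 7 mm, since no length effect is known there. The boundary is approximate.

7. Verify the relation locally, because findings vary among labs. Refit velocity against L/A and retest the cutoff. Use areas from intravascular ultrasound or densitometry, as assuming a circle from angiographic diameter can roughly halve them. Use angiographic lengths, as intravascular probes slide with each heartbeat. In held-out patients, the model should beat velocity alone and leave no error trend with length.

8. Enter the area as a rough estimate, since inverting a noisy fit can magnify differences. It must never determine a patient's treatment by itself.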